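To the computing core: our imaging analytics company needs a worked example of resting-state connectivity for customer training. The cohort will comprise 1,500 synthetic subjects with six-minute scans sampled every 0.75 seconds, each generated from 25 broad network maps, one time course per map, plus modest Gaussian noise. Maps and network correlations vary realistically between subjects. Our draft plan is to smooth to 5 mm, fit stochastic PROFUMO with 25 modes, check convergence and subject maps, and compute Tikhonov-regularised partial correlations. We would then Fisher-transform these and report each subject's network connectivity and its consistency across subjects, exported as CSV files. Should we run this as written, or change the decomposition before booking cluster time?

The thing we are most readily taking on trust is that 25 generating maps call for 25 modes. The best case against it is that broad networks can contain subregions with their own dynamics, so a small decomposition averages away real structure while converging nicely. That needs more than one signal inside a network, though, and our generator supplies exactly one time course per map. Each subject's signal has rank 25 at most, and extra modes would invite split networks with nearly duplicate time courses, making partial correlations less stable.

Could variation between subjects rescue the objection? Pooled data will have higher rank because the maps differ, and a method using fixed group maps could mistake those differences for connectivity. But PROFUMO estimates subject maps and subject covariance, and it doesn't force overlapping networks to be spatially independent. That closely matches how we are making the data. A poor optimum could still merge two networks, which our planned map inspection should expose.

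Smoothing mixes neighbouring signals and correlates the noise, but 5 mm is small relative to broad networks, and the noise is modest. Scan length matters somewhat more. Six minutes gives us 480 volumes, with fewer independent samples if the signals are slow, so individual edges will be noisy. Still, each partial correlation conditions on only 23 other networks, and Tikhonov regularisation stabilises that inversion. The resulting shrinkage and sampling scatter are ordinary properties of these estimates, and Fisher-transformed values remain suitable for a descriptive training example.

Let's book the cluster time and run it as written, with stochastic PROFUMO at 25 modes. We can be confident that the decomposition suits these data, and the convergence and subject-map checks already planned are sufficient.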